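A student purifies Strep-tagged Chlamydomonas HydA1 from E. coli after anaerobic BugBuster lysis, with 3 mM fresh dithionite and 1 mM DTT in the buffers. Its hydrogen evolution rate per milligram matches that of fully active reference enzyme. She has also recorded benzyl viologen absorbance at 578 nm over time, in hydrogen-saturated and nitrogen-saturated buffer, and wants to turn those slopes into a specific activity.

Detergent extraction can inactivate a multisubunit hydrogenase, but HydA1 is a single subunit and this batch is demonstrably active, so the ordinary calculation stands.

Each hydrogen molecule reduces two viologen molecules. Let s be the absorbance change per minute under hydrogen minus that under nitrogen. By Beer's law, reduced dye accumulates at s/(εl), with ε in mM⁻¹ cm⁻¹ and path length l in centimetres. Multiplying by volume V in millilitres gives micromoles per minute. For m milligrams of enzyme, specific activity is therefore sV/(2εlm) micromoles of hydrogen per minute per milligram.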